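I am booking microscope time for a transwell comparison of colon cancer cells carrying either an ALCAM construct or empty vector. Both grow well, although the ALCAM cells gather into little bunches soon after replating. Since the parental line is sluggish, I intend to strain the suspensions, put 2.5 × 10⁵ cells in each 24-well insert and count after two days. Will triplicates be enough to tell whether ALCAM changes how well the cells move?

Those bunches after replating suggest increased cell-cell adhesion. At your density, even strained cells can reaggregate and anchor one another above the pores, making a gain in motility look like a loss. Replication cannot fix that. Seed both lines at about 2 × 10⁴ per insert, with a 2 × 10⁵ set in parallel. Try 4, 8 and 16 hours, staying below the doubling time, and take the earliest countable point at which sparse cells remain mostly single. Calculate ALCAM-to-vector ratios separately for each density, trusting the sparse one for individual motility.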